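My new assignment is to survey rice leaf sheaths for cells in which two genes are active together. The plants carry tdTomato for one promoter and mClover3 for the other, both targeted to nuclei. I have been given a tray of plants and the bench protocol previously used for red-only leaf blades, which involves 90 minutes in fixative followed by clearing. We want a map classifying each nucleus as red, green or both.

A nucleus shows a colour in cleared tissue only if the cell made the protein and that protein stayed fluorescent through processing. The second condition differs between my channels. In rice blades, 90 minutes of fixation protects tdTomato, mKOκ and mTurquoise2 during ClearSee treatment, but mClover3 requires a scraped surface plus three hours. The inherited protocol could turn double-positive nuclei into apparently red-only ones, and a strong red image would give me no warning. Swapping to mNeonGreen would not help, since it holds up poorly even after scraping or fixation overnight.

That knowledge is qualitative and applies to blades. For sheaths, I will treat the following as a first attempt on a plant known to show both colours.

First I will scrape the moist adaxial surface with two or three strokes of a sharp razor and check that my target cells remain. Either promoter might respond to wounding, so I will promptly cut 5 mm pieces into 4% formaldehyde, prepared that day from paraformaldehyde, containing 0.1% Silwet L-77. They will spend all three hours under vacuum at room temperature. I will let air in and pump down again five times initially, and repeat that once every quarter hour. Sinking is no reason to stop.

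Next come two one-minute rinses in phosphate-buffered saline. I will then shake the pieces gently at room temperature in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, each w/v), exchanging it every one to three days. Blades take from four days when young to four weeks when old, which gives me a rough schedule.

Finally, I will compare the cleared pieces with images of live scraped and freshly fixed pieces from that same sheath, using identical depth and settings for each channel. Wild type processed alongside will show autofluorescence, although it cannot expose lost signal. If green fades in shallow nuclei while red persists, I will adjust scraping and fixation before classifying anything.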